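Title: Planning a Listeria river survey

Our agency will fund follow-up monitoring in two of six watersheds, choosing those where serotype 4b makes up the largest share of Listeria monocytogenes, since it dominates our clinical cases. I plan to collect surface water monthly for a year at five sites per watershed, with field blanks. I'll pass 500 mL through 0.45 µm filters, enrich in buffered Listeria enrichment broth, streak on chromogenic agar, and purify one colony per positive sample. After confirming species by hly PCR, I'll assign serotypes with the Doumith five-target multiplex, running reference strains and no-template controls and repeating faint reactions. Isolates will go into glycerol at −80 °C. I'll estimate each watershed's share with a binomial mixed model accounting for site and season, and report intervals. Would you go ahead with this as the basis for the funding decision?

Your ranking depends on each cell having a similar chance of being recovered and correctly named, whatever its serotype. Filtration is unlikely to upset that, since 0.45 µm membranes should retain the serotypes similarly. Confirming hly guards against counting other Listeria, and one colony per sample is reasonable for estimating a share, provided the colonies represent what was in the water.

Enrichment makes that uncertain. A cold, starved cell must recover, tolerate selective agents and compete through many generations with other strains, including Listeria innocua. Small differences in lag or growth can decide which strain reaches the plate. Buffering helps, and a uniform bias might preserve the ranking, but competitors will differ among watersheds. Picking more colonies would not restore strains already outgrown. I cannot predict the size or direction of this effect.

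The surviving isolate then meets a PCR that reads lineage-associated markers rather than the surface antigens defining serotype. The Doumith scheme groups 4b with 4d and 4e, which is usually tolerable. More seriously, lineage III strains can be serotype 4b while lacking the usual marker pattern, and some lineage I 4b strains carry lmo0737, giving a pattern outside the original scheme. Such strains can be common in surface water and unevenly distributed between catchments. They could be misassigned or left untyped, while reference strains behave perfectly and repeat reactions reproduce the result. Your model's intervals would not capture that error. Lineage III 4b is also much less associated with human disease, so the distinction matters to your agency.

I would go ahead with two changes before funding is assigned. Sequence the banked isolates to establish lineage and clonal complex, confirming ambiguous serotypes with antisera, so that clinically relevant 4b can be counted separately. Also plate parallel filters directly for a subset from every watershed, to check for gross enrichment bias where counts permit. I am fairly confident that the multiplex alone risks misranking watersheds, and less sure that enrichment would do so.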